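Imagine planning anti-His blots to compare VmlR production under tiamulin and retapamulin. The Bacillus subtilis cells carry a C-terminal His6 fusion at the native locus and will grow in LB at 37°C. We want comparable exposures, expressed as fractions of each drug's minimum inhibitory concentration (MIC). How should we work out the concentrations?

Every band comes from tagged cells, whose susceptibility can differ from their parent's. For each drug, measure parent, tagged and knockout MICs, P, T and K, by replicated twofold dilution. A dose fP equals f(P/T) tagged MICs. Since P/T is one for tiamulin and about eight for retapamulin, equal parental fractions give unequal challenges.

T/K measures surviving protection, but neither ratio measures regulation. We therefore compare parental and tagged transcript induction at several subinhibitory retapamulin doses. Given agreement and clear protection, my first bet is to keep the reporter and titrate each drug against its own T.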